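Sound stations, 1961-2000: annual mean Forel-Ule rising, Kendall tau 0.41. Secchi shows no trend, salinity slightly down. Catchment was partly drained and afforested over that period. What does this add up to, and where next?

My best bet is browning from coloured dissolved organic matter in runoff. Drainage and afforestation can both increase its export, especially from peat, and lower salinity suggests more river influence. Secchi depth can stay flat if particles mainly control clarity.

Check which classes changed, since tau shows consistency rather than size. A shift from blue to green could also mean more phytoplankton, while an abrupt step suggests a new kit or observer. Early crews may have carried only Forel's classes 1-11, so adding Ule's 12-21 would mimic browning. If turbid samples (Secchi roughly 2 m or less) commonly exceed 11 later but almost never earlier, exclude the whole early period and retest.

Next, model colour against salinity, season and year, allowing for station. If salinity explains the trend, suspect more freshwater. Rising colour at equal salinity, strongest near rivers, suggests browner runoff. Compare the timing with forestry, river flow and waterworks colour records. Failing those, measure chlorophyll and filtered absorbance at 440 nm along the salinity gradient.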